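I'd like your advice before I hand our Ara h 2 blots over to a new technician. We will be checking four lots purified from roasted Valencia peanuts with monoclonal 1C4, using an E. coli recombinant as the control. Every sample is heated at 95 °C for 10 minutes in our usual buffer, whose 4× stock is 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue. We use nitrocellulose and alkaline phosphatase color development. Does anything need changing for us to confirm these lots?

Your protocol can stay. The trouble with this antibody and material arises when samples are run without reductant. In that case, 1C4 detects the recombinant but misses natural Ara h 2 purified from roasted peanuts, so a good lot looks negative beside a working control. Your buffer already supplies DTT to every sample, and 1C4 detects the reduced natural protein. You have no need for extra lanes comparing buffers.

Have the technician work through the following steps.

1. Measure the protein concentration of each lot and set aside 2 µg per lane, so the four lots are loaded equally. Prepare the recombinant alongside them.
2. Add one volume of your usual 4× buffer to three volumes of each sample.
3. Heat at 95 °C for 10 minutes, then spin briefly to collect the liquid.
4. Load the four lots, the control and a prestained marker on a gel suited to small proteins. Stop the run before the dye front leaves the gel.
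5. Transfer to nitrocellulose, check that the small marker bands are on the membrane, and block as you normally do.
6. Incubate with 1C4 at 1:1,000. Wash, add your alkaline phosphatase-conjugated secondary, and wash again.
7. Add the color substrate, stop development once the bands are clear, and photograph the membrane.

Read the control first. A band at the size expected for your construct shows that the reagents worked. If the entire membrane is blank, check the reagents and repeat before judging any lot.

Next, look in each peanut lane for the natural isoforms near 16–18 kDa. A blank lane beside a good control calls for the ordinary checks of that lot's concentration, loading and identity. Record lots with the expected bands as confirmed, and hand the protocol over as written.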